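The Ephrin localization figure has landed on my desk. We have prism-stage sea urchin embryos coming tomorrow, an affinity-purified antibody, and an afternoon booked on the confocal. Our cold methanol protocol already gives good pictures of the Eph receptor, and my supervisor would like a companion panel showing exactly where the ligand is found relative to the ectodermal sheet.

Reusing methanol is tempting, and the right tissue would light up. But I'd lose the basal cytonemes that hold most of the Ephrin signal, and wrongly place the ligand on cell bodies alone. Switching to everyday formaldehyde wouldn't rescue them either. I need PEM, which probably steadies the cytoskeleton while crosslinks form.

I'll mix 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8, with fresh 4% formaldehyde. Leftover seawater would tie up the EGTA, so I'll pipette off all I can before adding at least 20 volumes. The embryos then get 20 minutes on the bench, gentle PBS washes, block and antibody.

Those amounts are only customary. I'll first put phalloidin on spares, alongside a seawater formaldehyde batch, and look for long basal threads. A handsome DIC image won't tell me that they survived.

For the panel, I want profiles with at least 15 µm of blastocoel in frame. Ephrin threads should coincide with actin, and ventral threads should show actin alone. If we add Eph to the same embryos, I must check that its staining tolerates PEM.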